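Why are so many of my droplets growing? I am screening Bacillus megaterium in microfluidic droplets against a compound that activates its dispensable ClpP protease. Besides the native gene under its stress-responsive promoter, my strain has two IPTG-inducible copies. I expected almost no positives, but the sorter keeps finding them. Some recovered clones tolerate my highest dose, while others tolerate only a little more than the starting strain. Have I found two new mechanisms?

That stress-responsive promoter stands out. Your compound may turn it up until native ClpP far outweighs both IPTG-driven copies. ClpP subunits also assemble together, so an unremarkable missense variant that cannot finish assembly can drag wild-type protein into inactive rings. One mutation can then give resistance, and three genes may yield as many positives as one.

Both classes could therefore be clpP mutants, with the strong class altered at the native locus and the weak class at an insert. This explanation has not been widely tested, so check it.

Run the single-copy parent through the sorter too. When positives are rare, estimate frequency as positive droplets divided by total cells encapsulated. Blot both strains with and without IPTG, each with and without compound, and judge dosage from the exposed samples. Then use locus-specific primers to sequence every copy and promoter in several clones per class.

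Save whole genomes for clones with nothing wrong at any copy. If the parent gives the same frequency, reconsider the construct before sorting more.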